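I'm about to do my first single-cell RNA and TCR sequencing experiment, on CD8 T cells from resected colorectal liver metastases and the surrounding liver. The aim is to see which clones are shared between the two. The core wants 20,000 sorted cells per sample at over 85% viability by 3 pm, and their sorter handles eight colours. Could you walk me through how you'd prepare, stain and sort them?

I'd collect both tissues cold by 9 am and sort by 1 pm, after rehearsing on spare tissue. Mince 1 to 2 g each of non-necrotic tumour and distant liver. Digest identically in collagenase IV (1 mg/ml) and DNase I (0.1 mg/ml) for 30 minutes at 37°C. Filter at 70 µm, spin out hepatocytes at 50 g, pellet the supernatant and lyse red cells.

Fc-block, then stain for 25 minutes on ice with viability dye, CD45, CD3, CD4, CD8, CD19 and CD14 in separate channels. Avoid dumping CD14 or CD56, which some liver CD8s carry, as you could miss shared clones. The CD14-positive fraction varies and may be small, so check yours against a fluorescence-minus-one control. Scatter and CD3 will exclude monocytes.

Sort live CD8 T cell singlets through a 100 µm nozzle into cold, EDTA-free medium with 10% FCS. Aim for 40,000 to cover washing losses, recheck viability and freeze leftover suspension. Confirm the core is using 5′ chemistry for TCR recovery.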